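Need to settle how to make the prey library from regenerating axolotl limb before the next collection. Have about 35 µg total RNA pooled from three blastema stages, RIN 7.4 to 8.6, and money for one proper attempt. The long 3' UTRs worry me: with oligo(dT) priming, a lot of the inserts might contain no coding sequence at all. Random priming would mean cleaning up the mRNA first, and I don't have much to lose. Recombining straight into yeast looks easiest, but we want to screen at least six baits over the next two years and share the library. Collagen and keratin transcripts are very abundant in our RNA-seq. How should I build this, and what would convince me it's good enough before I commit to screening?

I would make a random-primed, lightly normalised plasmid library in E. coli, which gives you DNA to screen repeatedly and share. Direct yeast recombination can cover six baits, but is harder to renew.

1. Rehearse on ordinary limb RNA, and reserve 10 µg of your blastema pool.
2. Select poly(A) RNA from 25 µg on magnetic beads. Expect roughly 250 to 500 ng, enough for template-switching synthesis.
3. Random-prime and amplify with the fewest cycles that work. This reduces UTR-only inserts, though some will remain.
4. Normalise with duplex-specific nuclease to reduce collagen and keratin, saving some untreated cDNA as a fallback.
5. Select roughly 0.5 to 2 kb, clone directionally, and test a small electroporation before scaling up.
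6. Amplify once on plates, freeze DNA and glycerol stocks, then transform Y187 and freeze single-use mating aliquots.

Before screening, I would want at least five million independent bacterial clones, a similar number of yeast transformants, and inserts in over 90% of 48 colonies, averaging around 800 bp or more.

The deciding check is shallow sequencing of vector junctions against your transcriptome. Look for rRNA below about 10%, reduced collagen and keratin, and in-frame coding fragments for most expressed genes, including scarce regulators. Only about a third of directional coding inserts will be in frame. Finally, recover a known partner in a pilot screen.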